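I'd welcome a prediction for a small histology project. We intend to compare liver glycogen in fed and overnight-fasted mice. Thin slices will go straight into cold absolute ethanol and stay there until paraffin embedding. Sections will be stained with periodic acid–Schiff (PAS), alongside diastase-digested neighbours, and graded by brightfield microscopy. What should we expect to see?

Reply: People often object that PAS stains other carbohydrates too, but your digested sections will show which colour belongs to glycogen.

You are relying on alcohol to preserve a storage polymer, and a preservative can disappoint when carried over to a target with different properties. Toxoplasma cyst amylopectin, for instance, is water-insoluble and needs no protection from leaching. Fixing and storing it in methanol gives weaker PAS fluorescence than paraformaldehyde and cold buffer, and the reason is unknown.

Liver glycogen, though, is the very material that the practice was meant for. It does leach into water, and alcohol fixation is a textbook way to retain it for brightfield PAS. Expect abundant, diastase-sensitive magenta in fed livers and much less after fasting. Proceed with the ethanol as planned.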